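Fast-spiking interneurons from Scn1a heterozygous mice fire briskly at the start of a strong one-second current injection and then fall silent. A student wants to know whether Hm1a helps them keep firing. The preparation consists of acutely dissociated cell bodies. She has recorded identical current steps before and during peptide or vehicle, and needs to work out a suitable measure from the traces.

Step counts can miss an activator that amplifies synaptic input, probably in dendrites, and that case calls for fixed synaptic stimulation near 50% firing. These isolated somata have no such input to bypass, and their deficit occurs during the step itself.

A cell firing at mean rate r until it fails at time T produces N = rT spikes. Delaying failure at a similar rate therefore raises N. Count spikes as usual, calculate N(after) − N(before) at each current, and compare those changes with vehicle, treating cells as nested within mice.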